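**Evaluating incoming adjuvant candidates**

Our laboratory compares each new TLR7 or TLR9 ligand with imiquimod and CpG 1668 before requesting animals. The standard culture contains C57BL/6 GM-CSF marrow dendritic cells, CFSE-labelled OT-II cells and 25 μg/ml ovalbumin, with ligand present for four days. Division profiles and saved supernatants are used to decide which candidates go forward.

1. Start every condition in solvent, 40 μM L-NMMA, 10 μM indomethacin, and both inhibitors. Ligand-induced nitric oxide and PGE2 mask stimulation in ordinary wells. Never drop the combination, because L-NMMA alone recovers very little.
2. Put antigen-only and antigen-free controls in all arms. The drugs increase baseline proliferation, and TLR7 ligands can kill without antigen.
3. Run a drug-free series with 0.1 μM cognate peptide, since protein responses may be too suppressed to compare.
4. Measure division, live counts, death, nitrite and PGE2 on day four. Leftover mediators reveal incomplete blockade.
5. Divide each response by its own arm's antigen-only value. Enter the double-inhibitor ratio under stimulation and the solvent ratio under suppression, as they answer different questions.
6. Flag strongly suppressive ligands with high nitrite and PGE2, however well they rescue. They may expand T cells poorly in vivo.
7. Verify the order in mice around day eleven, without inhibitors. The flag is based on sparse, correlative evidence, and early sampling can hide differences.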